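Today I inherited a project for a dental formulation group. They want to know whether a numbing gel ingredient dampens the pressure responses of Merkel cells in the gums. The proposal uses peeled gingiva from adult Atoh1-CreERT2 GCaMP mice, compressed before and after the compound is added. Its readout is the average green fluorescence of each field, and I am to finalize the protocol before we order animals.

A smaller field average would not tell me which cells the compound acts on. Most of what Atoh1-CreERT2 labels in the adult mouth can be non-Merkel epithelium, which has its own pressure responses. I could end up reporting a Merkel cell drug effect that belongs to the neighbors.

I will order VGLUT3-Cre and GCaMP6f breeders instead. Before any dosing, I will stain their offspring's gingiva for GFP and keratin 8, a Merkel marker, and divide the double-positive count by the GFP-positive count. Clustered and scattered cells need separate tallies. I expect nearly all clustered cells to be Merkel cells but only about a fifth of scattered ones, so only clustered cells enter the assay.

For each cell body, I will compare (F − F0)/F0, where F0 is resting fluorescence, before and after compound or vehicle at matching displacements.

Little is known about how other reporters or tamoxifen schedules behave. If the group prefers its original line, the same stain can settle whether it is usable.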